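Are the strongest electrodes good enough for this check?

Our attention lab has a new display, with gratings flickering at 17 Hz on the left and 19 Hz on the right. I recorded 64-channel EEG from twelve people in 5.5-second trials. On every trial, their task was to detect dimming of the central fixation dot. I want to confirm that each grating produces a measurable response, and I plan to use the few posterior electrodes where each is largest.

Yes, go ahead. Peak electrodes become risky when you compare attending to a stimulus with ignoring it, because that difference can lie ipsilaterally even though the response is greatest contralaterally. Such a question calls for a cluster test across the scalp. Your participants attended the centre on every trial, so there is no attention contrast to locate. You are asking whether a response exists, and its peak is the sensible place to look.

1. Cut the initial 0.5 seconds from each trial to exclude the onset transient. The five seconds left contain 85 cycles of one tag and 95 of the other.

2. Detrend and Fourier transform those segments. The bins will be 0.2 Hz apart, with both tags falling exactly on a bin.

3. Split each person's trials into odd and even sets. In each set, obtain evoked power as |mean(F)|², where F contains the complex coefficients from the individual trials.

4. Use the odd trials to choose the three or four strongest posterior electrodes for each tag. Expect them mostly over the right hemisphere for 17 Hz and the left for 19 Hz, although individuals vary.

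5. Average the even trials' power spectra over those electrodes. Measuring in separate trials stops a lucky noise peak from confirming itself.

6. Divide power at the tag by mean power in nearby bins, for example four on either side after skipping the immediate neighbours. Noise alone should give a ratio of roughly one.

7. Across participants, test whether power at the tag exceeds that local noise power with a paired test, correcting for the two frequencies.

Finally, plot the spectra and scalp maps. Narrow peaks at 17 and 19 Hz over the back of the head are the evidence you need that both gratings drive a response.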